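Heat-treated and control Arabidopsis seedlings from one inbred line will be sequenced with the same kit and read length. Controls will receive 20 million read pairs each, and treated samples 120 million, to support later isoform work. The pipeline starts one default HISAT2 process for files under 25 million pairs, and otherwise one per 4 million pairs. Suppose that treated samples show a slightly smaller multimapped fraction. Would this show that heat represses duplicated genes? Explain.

Model answer: Unequal genetic distance from the reference commonly distorts mapping comparisons, but both groups come from one inbred line.

Less conspicuously, the pipeline gives each process different amounts of data in the two groups. When a method's later decisions rest on what it picked up earlier in the run, the amount seen by each process matters, whatever the total for the sample.

HISAT2 picks up splice sites. A control process learns from 20 million pairs, whereas each of a treated sample's 30 processes learns from only 4 million. In human data, smaller chunks give fewer multimapped reads, probably because learned junctions mainly supply further placements. Whether a compact plant genome behaves likewise needs checking, but the suspected error runs in just the direction of the proposed repression. Similar alignment rates would offer no reassurance, as a read counts as aligned in either category.

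The conclusion doesn't follow, because chunked alignment can relabel multimapped reads as unique. One treated sample should be aligned whole and in 30 chunks, comparing unique reads and secondary alignments. For the biological comparison, all samples can be subsampled to 20 million pairs and aligned unsplit. Alternatively, using `--no-temp-splicesite` with one shared junction list for every sample should remove the cause. That remedy is untested, so split and unsplit runs with those settings must be shown to agree before it is trusted.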